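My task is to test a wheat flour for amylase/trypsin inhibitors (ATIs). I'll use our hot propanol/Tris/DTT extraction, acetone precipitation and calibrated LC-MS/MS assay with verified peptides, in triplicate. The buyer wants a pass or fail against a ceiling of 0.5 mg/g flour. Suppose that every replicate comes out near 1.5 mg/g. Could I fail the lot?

I'll be throwing fractions away before counting, and any target in them goes uncounted, just as searching deer hides misses parasitic worms that stay on the carcass. This preparation can indeed give lower ATI totals than mild ammonium bicarbonate, especially for 0.19 and 0.53, perhaps through poorer extraction. The evidence across labs is divided, so I'd compare the two if I needed the true content.

To spoil this decision, however, losses would have to carry the reading below the ceiling. Mine would be three times the limit even after any loss, and recovering more could only raise it. I'll run our usual method and, on that result, fail the lot.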